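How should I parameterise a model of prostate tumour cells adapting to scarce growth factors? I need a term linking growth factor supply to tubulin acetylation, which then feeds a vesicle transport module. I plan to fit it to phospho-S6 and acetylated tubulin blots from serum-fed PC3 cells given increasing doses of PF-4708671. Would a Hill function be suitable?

Whatever curve you choose, its sign could be wrong. In unstressed PC3 cells, PF-4708671 increases S6K1 Thr389 phosphorylation and decreases acetylation. Sulforaphane stress in mouse fibroblasts reverses both, though each treatment suppresses phospho-S6. Don't assume the drug reproduces scarcity or removes only catalysis.

Try serum deprivation in your PC3 cells first. Before substituting the drug, run both together with matched controls (initially 10 µM drug for 3 hours, then adjust), blotting phospho-S6 and acetylated and total tubulin. If both lower phospho-S6 but acetylation diverges, they aren't interchangeable. Fit your term to the deprivation data.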